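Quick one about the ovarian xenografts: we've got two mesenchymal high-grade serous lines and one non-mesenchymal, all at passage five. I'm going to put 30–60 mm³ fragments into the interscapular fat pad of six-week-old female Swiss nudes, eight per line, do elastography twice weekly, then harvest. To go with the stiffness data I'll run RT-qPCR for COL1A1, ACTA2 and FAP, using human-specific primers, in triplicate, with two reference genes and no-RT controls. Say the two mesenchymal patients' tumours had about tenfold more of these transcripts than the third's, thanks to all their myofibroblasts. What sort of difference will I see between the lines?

Let's start with which cells make these transcripts. In the patients, the tenfold difference came from myofibroblasts. In a xenograft, the carcinoma cells keep expanding, while human fibroblasts generally fail to keep up and are replaced by mouse stroma, largely within the first passage or two.

We can put rough numbers on that. A 50 mm³ fragment growing to 500–1,000 mm³ expands ten- to twentyfold. Even if every human fibroblast survived, without dividing their share would fall by that factor at each passage. Over five passages, that is at least about 100,000-fold dilution, set against an original difference of tenfold. Even two doublings of the fibroblasts per passage would leave them diluted a hundredfold or more.

Now we add human-specific primers. They will miss the mouse myofibroblasts that make most of the graft's collagen. Meanwhile, our human reference genes will amplify well from the carcinoma cells and the no-RT controls will be clean, so the assay will look healthy.

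Could the carcinoma cells preserve the difference themselves? They may express some COL1A1 or ACTA2, and perhaps a little FAP, but we attributed the patients' difference to stroma. Any tumour-cell expression is a separate quantity and need not rank the lines the same way.

So we should expect low or near-undetectable human signals in all three lines, with no reliable tenfold mesenchymal excess. Ratios between very late Ct values could look large and mean little. The mesenchymal grafts may still be stiffer and richer in stroma, because their cancer cells can recruit mouse fibroblasts.

To see that, we should use validated mouse-specific primers for Col1a1, Acta2 and Fap. Normalising to references that amplify both species equally gives expression across the whole tumour, while mouse references give expression within the host compartment. We can add picrosirius red and αSMA staining. The mesenchymal lines will probably be higher by these measures, though not necessarily tenfold.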